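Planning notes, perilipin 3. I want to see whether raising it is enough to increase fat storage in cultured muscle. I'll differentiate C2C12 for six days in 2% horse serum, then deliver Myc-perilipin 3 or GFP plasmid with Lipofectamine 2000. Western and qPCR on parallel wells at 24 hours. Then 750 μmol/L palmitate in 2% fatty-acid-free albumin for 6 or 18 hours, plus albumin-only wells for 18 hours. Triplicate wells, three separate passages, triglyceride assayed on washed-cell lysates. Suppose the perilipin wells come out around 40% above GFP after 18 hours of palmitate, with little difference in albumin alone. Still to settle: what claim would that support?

Your comparison depends on what else could separate the two sets of wells, and survival is the first candidate. Lipofectamine stresses cells, GFP is not entirely harmless, and 750 μmol/L palmitate can injure myotubes, which washing then removes. To produce a 40% excess per well, though, the GFP wells would have to retain nearly 30% less material than the perilipin wells. Both receive the same reagent and handling, and their similarity in albumin alone argues against that much construct toxicity. Palmitate-specific loss remains possible, but it should be visible, and expressing triglyceride per lysate protein largely corrects for it.

Next, consider whether the reagents supply signal. Lipofectamine lipids are not triglyceride, and horse serum contributes equally to both groups. The albumin binds palmitate at about 2.5 molecules per protein, a workable ratio, and also draws some fatty acid out of cells, making the albumin-only wells a low-supply baseline. Washing removes medium glycerol and most residual palmitate. None of these should favor one plasmid, and the small Myc tag is unlikely to drive storage itself.

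Finally, six-day myotubes transfect inefficiently, and some expression will be in unfused cells. That mostly dilutes the effect in a whole-well lysate, so it would not invent your increase. Myc staining would show which cells are responsible, since the Western and qPCR only establish overexpression across the culture.

If the difference holds across passages and per unit protein, you can claim that raising perilipin 3 is sufficient to increase triglyceride accumulation in differentiated C2C12 cultures supplied with palmitate, by about 40% at 18 hours. The albumin result suggests that the effect depends on fatty acid supply. It does not distinguish greater synthesis from slower breakdown, or show that perilipin 3 is necessary for storage or acts the same way in intact muscle.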